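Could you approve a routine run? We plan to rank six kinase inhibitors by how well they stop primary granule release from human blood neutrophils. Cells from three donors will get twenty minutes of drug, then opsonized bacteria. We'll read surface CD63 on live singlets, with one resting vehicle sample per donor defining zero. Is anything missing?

Your ranking assumes that everything bearing a marker is the thing you care about. When something else bears it too, its behavior gets credited to your target. People sorting heart-lining cells from stem cell cultures meet this when their general markers also collect blood-vessel cells, whose genes then appear in the heart-lining profile.

In your tubes, the uninvited contributors would be other vesicles carrying CD63. A drug that stops granules but spares them would look weaker than it is. In cultured mouse neutrophils, about half the CD63 signal can remain when myeloperoxidase (MPO) release is fully blocked, probably for this reason, while disrupting another pathway gives agreement. Kinase knockouts can also lower resting CD63, which your common zero would score as inhibition. The evidence is thin, and for brief drug treatment of human cells both effects are suspicions.

To settle them, add unstimulated wells for every drug and keep all supernatants for an MPO ELISA. Drop toxic treatments, since dead cells leak MPO. For each donor and readout, divide the drug's rise over its own baseline by the vehicle's rise, and subtract from one. Rank on average MPO inhibition, with CD63 reported beside it.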